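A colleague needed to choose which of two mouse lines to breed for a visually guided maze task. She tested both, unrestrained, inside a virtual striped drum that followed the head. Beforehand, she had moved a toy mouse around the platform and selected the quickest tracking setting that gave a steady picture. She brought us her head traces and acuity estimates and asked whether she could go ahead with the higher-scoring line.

These traces come from a mouse and a display that drive each other. A quick drum shift can appear to loom, provoking a jerk that shifts the drum again, so a jumpier line might merely seem to see worse. A toy cannot reveal this. We advised centering the drum on a running average of head position, starting near 0.7 seconds and lengthening it until live mice show no such cycles. Because the size of any bias is unknown, she should retest both lines at that one setting before choosing.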